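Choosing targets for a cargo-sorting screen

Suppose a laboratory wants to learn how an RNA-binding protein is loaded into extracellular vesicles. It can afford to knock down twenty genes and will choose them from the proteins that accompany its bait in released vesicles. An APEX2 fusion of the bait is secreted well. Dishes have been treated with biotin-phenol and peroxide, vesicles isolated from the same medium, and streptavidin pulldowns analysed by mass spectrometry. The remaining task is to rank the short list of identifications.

A ranking is useful only if the vesicle proteins were actually biotinylated. Vesicles dispersed in culture medium can escape detectable labelling while the cells beneath them label strongly. This list may therefore consist largely of bead background, and a screen built on it could pursue twenty irrelevant genes.

The remedy is to start with new conditioned medium and make the pellet before running the reaction. Remove cells and debris (300 × g for 10 minutes, then 2,000 × g for 20), reduce the volume tenfold by ultrafiltration, and collect vesicles by polymer precipitation. Handle the unlysed pellet like a fragile monolayer. Apply 500 µM biotin-phenol for 30 minutes and 1 mM H2O2 for one minute, then stop with 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis.

The procedure has had little testing across baits, so verify a peroxide-dependent smear on a streptavidin blot. Only then rank proteins by enrichment over an unlabelled pellet processed identically. High rank suggests shared packaging, and the knockdowns test for a role in sorting.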